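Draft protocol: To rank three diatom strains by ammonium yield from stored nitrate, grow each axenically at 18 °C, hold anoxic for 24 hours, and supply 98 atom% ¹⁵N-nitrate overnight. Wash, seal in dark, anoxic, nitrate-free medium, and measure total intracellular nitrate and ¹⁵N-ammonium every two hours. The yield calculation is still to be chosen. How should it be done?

Comments: One labeling schedule is being applied to pools that may start with different leftovers. Any leftover dilutes incoming label, so identical treatment need not give identical enrichment. Some diatoms exhaust their nitrate within a day, while others take over two. A slow strain would make more unlabeled ammonium and could wrongly rank last.

Reloaded stores may be only half ¹⁵N, so the calculation needs a measured fraction for every strain and batch.

1. Collect at least three washed samples at time zero.
2. Freeze and thaw repeatedly, correcting for nitrate in adhering water.
3. Measure labeled and total nitrate in each extract, and take f as labeled over total.
4. Calculate yield as the gain in excess ¹⁵N-ammonium / (f × total nitrate consumed).
5. Propagate the error in f, and then rank the strains.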